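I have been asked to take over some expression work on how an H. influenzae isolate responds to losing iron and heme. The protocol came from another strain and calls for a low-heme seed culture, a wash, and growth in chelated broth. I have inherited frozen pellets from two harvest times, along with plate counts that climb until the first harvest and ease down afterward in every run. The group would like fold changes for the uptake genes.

My instinct is to extract only the earlier pellets, since those cells had been growing normally. But a colony only tells me that a cell could recover on rich agar. Its heme may already have been running out in the flask, and RNA from the top of the curve can be too inconsistent to quantify. That repeated dip makes both harvests suspect, however shallow it looks.

What I need to change, then, is the seed. I will grow two-hour seeds at several heme levels, including 0.1 and 2 μg/ml, expecting a sensitive isolate to need about 2. After washing and transferring them, I will plate every half hour until well beyond the second harvest. At both harvests I will compare total RNA and target yields between independent cultures.

I will keep the lowest level that sustains viability, gives repeatable RNA, and shows hitA, tbp1 and hxuC rising with depletion and falling on restoration. Nobody has pinned down how early the RNA goes wrong, so I cannot clear the old pellets from their counts.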